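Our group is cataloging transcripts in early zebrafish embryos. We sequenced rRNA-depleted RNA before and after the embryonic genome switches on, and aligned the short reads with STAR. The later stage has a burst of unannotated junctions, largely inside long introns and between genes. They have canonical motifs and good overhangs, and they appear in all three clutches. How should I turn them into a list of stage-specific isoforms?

Some of that burst may be misalignment. Genome activation brings intronic and transposon RNA, and STAR can split unspliced reads between similar neighboring repeats, creating introns that pass all your checks.

Before assembly, run EASTR on each sample to test junctions for similar flanking sequences and multiple genomic copies. Remove flagged alignments, but do not discard junctions merely for overlapping a repeat. Report each stage's flagged fraction, recount distinct junctions, and build isoforms from what remains. Survivors are still unproven, so confirm the important ones experimentally.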